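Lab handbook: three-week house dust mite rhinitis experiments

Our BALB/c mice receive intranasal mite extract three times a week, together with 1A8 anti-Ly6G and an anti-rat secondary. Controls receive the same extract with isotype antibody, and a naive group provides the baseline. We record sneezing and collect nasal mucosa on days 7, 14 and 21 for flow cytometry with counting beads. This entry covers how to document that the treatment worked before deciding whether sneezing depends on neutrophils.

Report Siglec-F+ and Siglec-F− neutrophils individually for all three harvests. Prolonged treatment may keep the former low while reducing the latter erratically, and a total cannot show which was lost.

1. Give fluorescent anti-CD45 intravenously just before euthanasia, so that cells within vessels can be excluded.
2. Surface-stain, fix, permeabilise and then stain Ly6G, since injected 1A8 covers the surface epitope. Never dump Siglec-F or CD11c, because neutrophils can carry both.
3. Select live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes. Requiring Ly6G keeps eosinophils out.
4. Divide them by Siglec-F, using a fluorescence-minus-one control to place the boundary reliably.
5. For each subset and day, calculate 100 × (1 − mean treated count / mean matched isotype count), with a confidence interval. Judge each against your threshold, because one may pass while the other fails.
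6. Tie conclusions to what fell and for how long. Unaltered sneezing does not clear a surviving subset.

Support for this pattern is thin and labs disagree, so use these counts to check whether it occurs with mite extract.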